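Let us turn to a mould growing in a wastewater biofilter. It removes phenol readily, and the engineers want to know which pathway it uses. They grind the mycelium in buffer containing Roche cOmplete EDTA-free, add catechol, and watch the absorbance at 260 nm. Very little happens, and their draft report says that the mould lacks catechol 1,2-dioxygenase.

That signal comes from muconate, made only by enzyme that still works after extraction. Their protease inhibitor cocktail can nearly silence a yeast version of this enzyme, so a flat line cannot establish absence. Whether the mould's version is equally sensitive needs testing. You would extract fresh mycelium with and without the cocktail and measure immediately, never freezing, because storage can erase activity too. Next, give some untreated extract the same cocktail exposure. If activity emerges without it and collapses with it, the buffer was hiding the enzyme.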